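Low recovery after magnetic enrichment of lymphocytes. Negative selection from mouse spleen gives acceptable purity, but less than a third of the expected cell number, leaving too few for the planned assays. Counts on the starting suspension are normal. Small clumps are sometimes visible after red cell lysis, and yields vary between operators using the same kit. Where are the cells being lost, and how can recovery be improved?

The cells are most likely being lost in those clumps. Harsh red cell lysis releases DNA, which traps lymphocytes in aggregates that stay on the strainer or follow the beads. Skip lysis if your kit allows, as many do. Otherwise, use 1 to 2 mL of ACK per spleen for a timed minute, then dilute tenfold. Treat clumpy suspensions with 100 µg/mL DNase I for 10 minutes at room temperature in medium containing calcium and magnesium. Wash into EDTA-containing separation buffer, strain at 70 µm and recount.

Next comes magnet technique, which also varies between operators. Pour in one smooth motion, or collect every recommended column wash. Resuspending the beads and separating again often rescues trapped cells. Excess antibody or beads can also remove wanted cells, so dose from the recount. Finally, protect loose pellets by spinning at 300 g for 10 minutes and aspirating gently.

To locate the loss, split one suspension between two operators, then count and stain for your target before lysis, after straining, and in both final fractions. Early losses implicate lysis or washing, while targets in the bound fraction implicate separation.

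Check the expected yield too, since 100 million splenocytes contain only about 10 million CD8 T cells, and recovering half to two thirds is reasonable. If you remain short, pool spleens.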